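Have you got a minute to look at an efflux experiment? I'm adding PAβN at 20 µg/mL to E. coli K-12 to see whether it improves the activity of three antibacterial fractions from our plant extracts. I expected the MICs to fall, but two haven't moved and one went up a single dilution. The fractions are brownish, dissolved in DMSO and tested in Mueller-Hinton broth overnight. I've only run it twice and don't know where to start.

My best bet is that PAβN-sensitive efflux isn't what limits these fractions. A single dilution is within normal MIC variation, so treat all three as unchanged. First, though, you need to show that the PAβN is working.

Run one plate with erythromycin or novobiocin alongside your fractions, using fresh PAβN at 0, 20 and 50 µg/mL and about 5 × 10⁵ CFU/mL. Include PAβN alone, and keep DMSO constant, ideally at 1% or less. The antibiotic MIC should fall at least fourfold. If it only falls at 50, your dose was too low, and if it never falls, replace the PAβN and check that your strain has intact AcrAB-TolC.

The brown colour or a precipitate could also be hiding the endpoint. Include cell-free blanks at every dilution, and spot wells around the MIC onto agar to compare growth. Be careful with resazurin, which some plant compounds reduce directly. Less likely, tannins could be binding the PAβN, so check whether a subinhibitory amount of fraction abolishes the antibiotic shift. If so, try a polyamide cleanup.

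The cleanest follow-up is to compare a tolC deletion strain with its parent, since PAβN also permeabilises the outer membrane. If the MICs match there too, efflux is unlikely to matter much and you can move on to further fractionation.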